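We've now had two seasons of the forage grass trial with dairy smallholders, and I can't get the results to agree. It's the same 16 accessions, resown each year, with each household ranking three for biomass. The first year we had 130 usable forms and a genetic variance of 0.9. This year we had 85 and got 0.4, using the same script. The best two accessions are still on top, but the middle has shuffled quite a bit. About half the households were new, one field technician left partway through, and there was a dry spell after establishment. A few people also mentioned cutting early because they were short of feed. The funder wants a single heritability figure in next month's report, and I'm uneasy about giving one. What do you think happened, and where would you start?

My best bet is sampling noise, plus a harder season. With 16 accessions and replication down from about 24 to 16 households each, 0.9 and 0.4 could reflect the same underlying variance, and middle places shuffle easily. Drought, early cutting and less consistent judging could also lower it, since rankings measure genetic variance relative to noise.

Start by fitting both years together with random accession and accession-by-year effects, and test whether separate variances improve the fit. Then drop early cutters, new households and the departed technician's forms in turn, treating changes as clues because the groups are small. Next season, record cutting dates.

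Give the funder the combined accession-mean heritability with its interval, marked provisional, and point out that the same two accessions led in both years.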